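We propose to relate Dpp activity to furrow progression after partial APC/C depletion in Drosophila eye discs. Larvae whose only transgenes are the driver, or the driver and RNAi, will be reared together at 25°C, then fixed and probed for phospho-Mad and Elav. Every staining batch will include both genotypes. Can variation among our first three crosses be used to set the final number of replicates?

Staining varies from day to day, but having both genotypes in every batch keeps that separate from the knockdown's effect.

I also considered whether using one probe throughout could shift the entire pilot. Probes expressed to reveal the lipid PI3P, for instance, rearrange the recycling system of the cells under study. In this very knockdown, a dpp-lacZ reporter that controls tolerate can make defective progression look like failed initiation, which would give you the variance of the wrong phenotype.

Such interference requires the probe to be there while the tissue is alive. These larvae carry no reporter, and the antibodies arrive after fixation, when the furrow can no longer respond.

The pilot therefore samples the phenotype you intend to study. Treat each cross as a replicate, account for staining batch, and calculate the sample size as usual.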